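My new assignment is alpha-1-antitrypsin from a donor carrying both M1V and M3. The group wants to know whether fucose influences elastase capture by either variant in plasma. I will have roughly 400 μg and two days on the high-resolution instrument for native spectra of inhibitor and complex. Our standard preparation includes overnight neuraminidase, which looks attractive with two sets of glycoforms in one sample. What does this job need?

Above all, it needs protein that never meets the enzyme. Monofucosylated M1V gives more elastase complex relative to free inhibitor than its non-fucosylated partner, and neuraminidase removes that advantage although the fucose remains. M3 shows no detectable fucose effect before or after trimming. With digested material alone, I could wrongly call both variants indifferent to fucose.

I will split the stock and digest only one portion. Both go into 200 mM ammonium acetate with the same substoichiometric elastase dose. The variants are just 14 Da apart, so I need the high resolution to treat them separately. My pairs must differ only by one fucose, 146 Da, and I must avoid confusing two fucoses (292 Da) with a sialic acid (291 Da).

For each variant and portion, I will calculate complex over free intensity, then divide the monofucosylated value by the non-fucosylated value. Independent repeats will give me the scatter. A change on digestion would not tell me its cause, but I can choose without knowing that. Wherever the portions disagree beyond scatter, I will report native binding from the untreated one.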